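When does an unlabelled bacterium really lack a binding site? Microbiologists sometimes add the chelator EDTA to expose cell walls to a fluorescent protein. It can instead abolish binding to certain species, perhaps by detaching outer layers or withdrawing essential metal ions. Any treatment given before detection may subtract from what is detected.

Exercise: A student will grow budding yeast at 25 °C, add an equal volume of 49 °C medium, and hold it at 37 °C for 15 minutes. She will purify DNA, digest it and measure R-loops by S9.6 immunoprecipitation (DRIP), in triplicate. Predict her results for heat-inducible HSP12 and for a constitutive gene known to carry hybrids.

Solution: The sample is stripped down before the probe ever meets it. Under such conditions, tenuous associations are undercounted more than firm ones. Purification is the counterpart of EDTA, the constitutive gene resembles a species that stays labelled, and HSP12 may resemble one that goes dark. Expect a positive control signal, but possibly no induced signal, even if the cells contain HSP12 hybrids. She might wrongly report that heat produces none.

The analogy cannot tell us which hybrids are vulnerable. It is a particular finding, resting on one heat shock gene, that DRIP can miss acutely induced hybrids while detecting constitutive ones. Instability during extraction is the probable reason.

EDTA is optional but cell breakage is not, so she should crosslink first and use R-ChIP. This means expressing FLAG-tagged RNase H1 to bind the hybrids, adding 1% formaldehyde for 10 minutes before pelleting, and immunoprecipitating the enzyme. Genuine induction should exceed unshifted and intergenic values, and also a heated empty-vector sample, since busy genes give spurious ChIP signal.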